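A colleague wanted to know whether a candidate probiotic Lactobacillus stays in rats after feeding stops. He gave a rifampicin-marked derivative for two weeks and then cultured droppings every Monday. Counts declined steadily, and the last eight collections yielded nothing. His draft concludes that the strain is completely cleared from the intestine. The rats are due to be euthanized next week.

The cultures support only an end to detectable shedding. Bacteria can remain in gut contents through months of negative droppings, although whether this Lactobacillus does so needs testing. Next week he should take a final dropping from every rat, then collect proximal small intestinal, ileal, cecal and colonic contents separately. Each sample should be weighed, homogenized, diluted and plated on rifampicin agar to obtain CFU/g. Confirmed colonies from any segment would overturn his clearance claim. If all plates are blank, he should report the strain as undetected at those sites and give the detection limits.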